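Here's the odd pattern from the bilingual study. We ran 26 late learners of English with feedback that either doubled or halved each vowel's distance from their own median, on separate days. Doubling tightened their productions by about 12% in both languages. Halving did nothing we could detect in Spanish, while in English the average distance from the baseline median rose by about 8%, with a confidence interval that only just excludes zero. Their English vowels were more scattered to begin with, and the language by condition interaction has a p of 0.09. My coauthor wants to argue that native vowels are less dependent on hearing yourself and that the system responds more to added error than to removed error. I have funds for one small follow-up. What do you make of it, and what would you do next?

I believe the doubling effect, but neither of your coauthor's claims is established. Significance in English and not in Spanish doesn't show that the languages differ, and equal tightening under doubling suggests native vowels depend on hearing too.

The asymmetry may be a matter of dose. Doubling adds a whole unit of error while halving removes half, so a linear response predicts about 6% loosening, close to your English result and possibly inside your Spanish interval. The real gap is probably wider, because the shifter's tracking error barely affects doubling but can undo much of the halving.

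Before spending anything, I'd do three things.

1. Measure the formants in the headphone and microphone recordings offline, and divide mean heard distance from the median by mean spoken distance, for each speaker, language and condition. Tracking error matters most when vowels are already tight, so Spanish may simply have received a weaker manipulation.
2. Recompute scatter around each block's own median. Distance from the baseline median also grows when the whole vowel drifts, and second language targets may drift more. If the 8% disappears, you have a shift in position rather than looser control.
3. Test whether baseline scatter accounts for the language difference, since halving removes more hertz from a broader vowel. Use separate baseline trials for the predictor and the change score to avoid regression to the mean.

If the effect survives, I'd spend the money on measured halving versus unaltered feedback, in both languages, on counterbalanced days. Pilot gain 0 first, since even that can leave roughly half the deviation. Rigs may differ, so raise it only if your ratio falls clearly below 0.5. Without an unaltered session, you can't separate loosening from fatigue or ordinary drift. Bring back as many of the 26 as possible, use one or two comparable vowels with at least 60 tokens each per phase, and preregister English halving versus unaltered as the primary contrast. Keep the language comparison secondary, because an interaction of that size probably needs 60 to 70 people for 80% power.

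If the effect turns out to be drift or weak delivery, test the asymmetry instead, in English only, with gains chosen to deliver ratios of about 0.5, 1 and 1.5 in the output. Meanwhile, I'd write the paper around tightening in both languages.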